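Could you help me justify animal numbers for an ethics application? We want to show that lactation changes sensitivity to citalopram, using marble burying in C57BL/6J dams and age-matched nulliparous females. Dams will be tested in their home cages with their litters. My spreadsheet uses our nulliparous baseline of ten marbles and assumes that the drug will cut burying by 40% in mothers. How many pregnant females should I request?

Change the test conditions before calculating the order. Your spreadsheet assumes a fall of four marbles, but dams with pups bury only about one. No sample size can reveal a fall that cannot happen, and moving the whole family to a novel cage will not help. The litter needs to be out of the room.

1. Standardize the mothers, for example at postpartum day 10 with six pups each.
2. Keep the pups warm where their ultrasonic calls cannot be heard. Place each dam alone on 5 cm of sawdust for 30 minutes, add 20 marbles, and count those at least two-thirds covered 20 minutes later. Use the same separation time throughout.
3. Request a pilot of untreated dams with and without pups. The difference between those means approximates the room for a drug effect. This matters because existing evidence comes from small groups of healthy dams in one laboratory.
4. Choose an expected difference within that room. For 80% power, use about 16 × (SD / expected difference)² dams per group, taking the SD from separated dams. If the difference equals the SD, that means 16 per group.
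5. Plan on 5 mg/kg/day intraperitoneally for five days, finishing 30 minutes before testing. This can take separated dams almost down to the pups-present level without affecting nulliparous mice, so do not screen doses in the latter.
6. Include vehicle and drug groups in both states and test the state-by-drug interaction. With similar SDs, an interaction of a given size needs roughly twice as many animals per group as a simple difference of that size.
7. Check rotarod performance and activity within each state, because dams move less anyway. Confirm that vehicle dams bury well above the floor.

Request enough pregnancies for the pilot and both interaction-sized dam groups, plus your usual breeding losses. Name the endpoint as burying during pup separation.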